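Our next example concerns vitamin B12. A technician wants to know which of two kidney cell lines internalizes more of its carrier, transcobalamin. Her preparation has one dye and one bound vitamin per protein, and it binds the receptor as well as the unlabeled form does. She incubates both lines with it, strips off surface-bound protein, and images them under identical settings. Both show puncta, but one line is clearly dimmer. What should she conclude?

A tagged carrier's brightness per unit of cargo equals its label divided by its load. For ferritin, with a few tags and thousands of iron atoms, that ratio is tiny, and the tag may hamper binding too. There you would test whether the carrier revives starved cells. Now look at her reagent. It has one dye for each vitamin and binds normally, so she can read the images at face value. She subtracts background, averages fluorescence per cell across replicates, and concludes that the dimmer line accumulates less transcobalamin.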